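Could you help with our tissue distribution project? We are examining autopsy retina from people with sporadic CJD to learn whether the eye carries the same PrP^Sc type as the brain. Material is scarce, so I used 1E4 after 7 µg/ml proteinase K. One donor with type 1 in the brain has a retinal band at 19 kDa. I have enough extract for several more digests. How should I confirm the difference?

Most people would first rerun both tissues on a better gel, but that leaves the digestion unchanged. With so little enzyme, 1E4 can display type 1 or protease-sensitive abnormal PrP at 19 kDa, so your retina remains untyped.

Spend the extract on 0, 10, 25, 50 and 100 µg/ml digests, probed with 1E4 and 3F4. Claim a difference only if 19 kDa persists above 25 µg/ml with both antibodies, at doses where type 1 and type 2 standards read correctly. The limited evidence comes from brain, so also require blank non-CJD retina.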